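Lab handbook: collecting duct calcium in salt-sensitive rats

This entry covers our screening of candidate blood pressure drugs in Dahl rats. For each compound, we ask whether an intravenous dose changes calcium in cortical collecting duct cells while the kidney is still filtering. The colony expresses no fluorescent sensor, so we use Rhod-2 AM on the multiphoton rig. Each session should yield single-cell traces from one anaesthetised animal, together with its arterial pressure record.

Most newcomers would first inject the dye under the capsule, then add sulfinpyrazone when the ducts stay dim. In mice, this stains proximal tubules while collecting ducts remain almost blank, with or without the inhibitor. Use micropuncture. The advice rests on qualitative mouse images, so establish the conditions in rats before screening.

1. Mount the exteriorised kidney firmly with its surface exposed, because the pipette needs a still, reachable target.
2. Make about 100–200 µM Rhod-2 AM in saline from a DMSO stock. Use a sharp glass tip a few micrometres wide to limit tearing.
3. Inject a bolus of filterable green tracer into a vein. Distal segments reveal themselves because filtrate reaches them late.
4. Slowly infuse dye into a distal lumen or the interstitium next to it. This step decides success, probably by giving dye access to the ducts. A blister means you are merely under the capsule. Use several sites, since labelling is patchy.
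5. Withdraw and wait about 30 minutes so that esterases can release the active indicator.
6. Inspect the branched, cobblestone ducts themselves. They must retain flow and have cytoplasm clearly brighter than in uninjected regions, or an active compound could look inert. Adjust dose and site as needed. Omit injured cells and punctate ones, whose dye is mitochondrial.
7. Run a full-length recording without compound, since prolonged imaging is unvalidated.
8. Film at about 1 Hz, giving baseline and treatment equal time. Untreated cells can surge to roughly three times resting fluorescence, and a short baseline can make that look like a hit.
9. Log luminal diameter, because a compound that changes flow may shift calcium secondarily.
10. Close with local ATP to distinguish unresponsive cells from those unable to report.
11. Calculate F/F₀ after background subtraction, taking F₀ from the troughs so that peaks do not inflate it. Judge compounds against vehicle by changes in mean signal and peak frequency per rat. Responder counts depend too much on loading.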